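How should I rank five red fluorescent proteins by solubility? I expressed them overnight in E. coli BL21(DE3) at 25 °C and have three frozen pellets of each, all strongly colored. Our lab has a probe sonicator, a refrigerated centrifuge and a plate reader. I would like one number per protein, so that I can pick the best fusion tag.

**Best answer:** Most people would sonicate, spin and read the supernatant. But these proteins can glow while aggregated, and sonication can scatter the aggregates into the supernatant, making bad tags look good. Use mild detergent and skip sonication entirely.

1. Include identically grown and frozen mEGFP and empty-vector pellets.
2. Add 4 mL of B-PER per gram of wet cells, vortex gently, and rock for 15 minutes at room temperature.
3. Save some lysate, then spin above 20,000 × g for 10 minutes.
4. Collect the supernatant (S) and resuspend the pellet (P) in an equal volume of B-PER.
5. Read background-subtracted fluorescence in the linear range. Rank by S/(S + P), checking that S + P roughly matches the lysate.

If mEGFP extracts poorly, freeze-thaw every sample to improve lysis. Differences within replicate scatter are ties. Run SDS-PAGE to catch dark protein, and check your winner by size exclusion, since extractable does not mean monomeric.

This is bench experience, and other labs' results are mixed, so test a few split cultures both ways yourself.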